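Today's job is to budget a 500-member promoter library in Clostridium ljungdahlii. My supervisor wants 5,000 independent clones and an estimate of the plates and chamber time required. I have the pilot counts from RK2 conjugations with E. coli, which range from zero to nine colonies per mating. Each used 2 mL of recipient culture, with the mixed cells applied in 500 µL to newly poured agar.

Extrapolating these counts would build wet, undersized matings into the budget. I need a new pilot first. I will concentrate 40 mL each of donor and early exponential recipient into roughly 100 µL total, since transfer is rare. That goes onto two-week-old anaerobic agar, left unbagged so the mixture dries fully overnight. Aged agar probably draws off liquid and keeps the partners touching. The size of the benefit is uncertain for our strain, so I will measure it against fresh agar in triplicate, then divide 5,000 by the new yield per mating.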